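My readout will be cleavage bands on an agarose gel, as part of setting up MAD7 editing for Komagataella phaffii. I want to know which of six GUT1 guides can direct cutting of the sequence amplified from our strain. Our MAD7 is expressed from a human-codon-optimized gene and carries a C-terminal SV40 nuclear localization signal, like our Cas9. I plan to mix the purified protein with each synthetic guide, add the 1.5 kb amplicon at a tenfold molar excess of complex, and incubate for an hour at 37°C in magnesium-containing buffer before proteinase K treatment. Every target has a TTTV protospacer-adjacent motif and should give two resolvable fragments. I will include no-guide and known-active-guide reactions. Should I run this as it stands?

The features of your construct that were chosen for use in cells are the first things to consider. Human codon optimization affects how well a host makes MAD7, but you are adding purified protein, so it has no bearing here. The SV40 signal is a short basic peptide that could add some nonspecific DNA binding. Proteinase K should remove any resulting gel shift, as well as releasing cleaved DNA still held by the enzyme. If the tag or purification had inactivated the protein, your known-active guide would reveal it.

MAD7 itself does more than cut its target. Like other Cas12a-type enzymes, it can degrade single-stranded DNA once activated, and it may nick or trim duplex DNA more slowly. Your substrate and products are double-stranded, so I would expect discrete bands after an hour, and slight end trimming would be invisible on agarose. Magnesium also supports any contaminating nuclease, but that would show up in the no-guide reaction.

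The tenfold excess of complex could let a mediocre guide cut nearly as completely as a good one. That would matter for ranking them, but it suits your question of which ones can cut. The TTTV motifs and 37°C incubation suit MAD7, and using your own strain's amplicon tests the sequence you actually intend to edit. Two fragments of the predicted sizes will identify cutting at the intended site.

Expression, nuclear import, chromatin and repair will matter when you move into K. phaffii, but none of them affects whether a guide can direct cleavage of this amplicon. Your controls cover the plausible ways of misreading the gel, so run it as it stands.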